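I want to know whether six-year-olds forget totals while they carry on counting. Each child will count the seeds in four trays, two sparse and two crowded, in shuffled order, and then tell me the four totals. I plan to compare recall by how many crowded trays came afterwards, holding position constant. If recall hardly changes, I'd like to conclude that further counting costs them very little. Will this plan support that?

It won't by itself. Totals followed by more crowded trays will tend to come from sparse ones. With self-paced sums, children aged 7 to 11 remember the results of longer problems worse. I can't assume that for younger children counting, but if it holds, easier totals could conceal forgetting.

I'll choose each tray's crowding independently, and check for the cost by comparing crowded and sparse totals with position and later trays matched. I'll judge forgetting only between totals matched on position and their own tray's crowding.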